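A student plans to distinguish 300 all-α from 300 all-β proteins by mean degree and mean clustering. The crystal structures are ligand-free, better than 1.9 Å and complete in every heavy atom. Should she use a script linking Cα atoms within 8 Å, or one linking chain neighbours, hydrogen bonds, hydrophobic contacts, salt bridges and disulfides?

The scripts differ in how selectively they admit links. An indiscriminate rule can bury the connections that distinguish two groups, leaving their averages alike.

The 8 Å rule does this, probably by closing triangles in both folds. She would see overlap and might fault the averages, when the cutoff is mainly responsible. Cα networks do separate the classes near 5.5 Å, but fail again by 5.0 Å, so that route requires a fine sweep.

With complete atoms, she should choose the second script, because chemical links preserve separation over a wider range. She should start with limits of 3.8 Å for hydrogen bonds, 5.0 Å for hydrophobic side-chain carbons, 6.0 Å for salt bridges and 2.2 Å for disulfides. She should tune the hydrogen-bond limit first, between 3.4 and 5.0 Å on training data, and then test on held-out families.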